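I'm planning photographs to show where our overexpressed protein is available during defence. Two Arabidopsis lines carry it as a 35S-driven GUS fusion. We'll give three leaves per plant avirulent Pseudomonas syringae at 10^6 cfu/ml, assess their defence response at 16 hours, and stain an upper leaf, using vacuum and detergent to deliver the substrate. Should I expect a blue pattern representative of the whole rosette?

Poor substrate entry is the familiar cause of misleading stains, and your vacuum and detergent address it. Notice, though, that an untreated part is standing in for a treated one. Responses can be local, so a normal signal elsewhere cannot vouch for the affected site. Your upper leaf may look just as usual while the leaves you assess hold a different amount of fusion, and the photograph would misrepresent them.

Under your conditions, a GUS fusion can stain more faintly in infiltrated leaves while distant veins stain normally. That rests on limited evidence, and other labs find 35S output unchanged or higher after infection. The disagreement is unexplained, so only your own leaves can give the direction.

Stain part of each infiltrated leaf at 16 hours, with untreated and time-matched mock leaves from both lines and wild type. Keep upper leaves as a separate group. Score midvein, secondary veins and mesophyll from 0 to 4, comparing treatments within each tissue, and confirm by fluorometry, since saturated blue can conceal a drop. GUS won't reveal the native gene, whose induction can cancel a transcript excess. Before writing "overexpressed" in the legend, measure native plus transgenic RNA and protein against infected wild type.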